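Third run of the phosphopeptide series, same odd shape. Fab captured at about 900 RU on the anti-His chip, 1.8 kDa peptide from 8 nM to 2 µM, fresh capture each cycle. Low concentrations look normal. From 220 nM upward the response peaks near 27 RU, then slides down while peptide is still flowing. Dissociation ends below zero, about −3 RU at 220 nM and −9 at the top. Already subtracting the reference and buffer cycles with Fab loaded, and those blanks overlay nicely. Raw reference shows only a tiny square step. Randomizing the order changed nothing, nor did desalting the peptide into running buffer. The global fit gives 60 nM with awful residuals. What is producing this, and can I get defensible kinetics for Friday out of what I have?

Most likely, peptide binding makes the Fab leave the anti-His surface faster. Your blanks only correct for loss of unbound Fab, so they overlay while missing this. Losing just 1% of 900 RU explains the −9 RU, and your 27 RU peak is close to the theoretical maximum of about 32, so the binding itself looks real.

The mechanism is uncertain. The peptide could be weakening capture through Fab binding, or competing directly for the anti-His antibody, particularly if it is histidine-rich. To distinguish these, inject 2 µM over an irrelevant His-tagged Fab at similar density. A drop there implicates the capture system, while a flat trace points to a binding-dependent effect.

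You can probably rescue provisional kinetics, but don't report the 60 nM fit, which mistakes Fab loss for peptide leaving. For Friday, I would fit the phases separately.

1. Cut each association at its plateau, before any downturn, and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration is ka.
2. Fit dissociation to R = A × exp(−kd × t) + offset, timed from the end of injection. Let the offset go negative, since lost Fab lowers the baseline and forcing zero inflates kd. KD is kd/ka.
3. Check that residuals are random, the kobs plot is linear with an intercept compatible with kd, and kd doesn't rise with concentration. Cross-check against a global fit below 220 nM with Rmax scaled to capture (fixed at 27 and then 32 RU if poorly defined), though smaller losses may be hiding there too.
4. Test stability by dropping the highest concentration and shifting the fitting windows, since an offset only approximates continuing loss. Rates that hold within roughly 20 to 30% are reasonable to present as apparent values, with the exclusions explained and all curves shown.
5. If you can get one instrument day, amine-couple the Fab to a CM5 at about 1,000 to 1,500 RU and let the baseline settle. Run roughly 2 nM to 1 µM at 50 µL/min, allowing complete dissociation or using single-cycle kinetics. This is your best check for remaining bias, and disappearance of the sag would support capture loss. If coupling inactivates the Fab, use lightly biotinylated Fab on streptavidin.

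Avoid rescuing the global fit with a floating drift term, because it trades off against kd. If the rates are unstable or too fast to resolve and you can't rerun, give only an approximate KD from the plateaus before any downturn.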